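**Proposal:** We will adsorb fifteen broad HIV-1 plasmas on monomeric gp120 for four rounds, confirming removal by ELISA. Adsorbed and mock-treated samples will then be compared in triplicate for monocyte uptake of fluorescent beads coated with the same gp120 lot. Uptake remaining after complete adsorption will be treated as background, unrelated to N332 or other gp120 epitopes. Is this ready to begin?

**Review:** I paused at drawing a negative conclusion from an excised component, since recognition can rely on what was cut away. Peptides trimmed near their core can stimulate T cells poorly, possibly because the flanks steady them on the presenting molecule. In neutralization mapping, N332 antibodies can similarly escape gp120 and still block virus. Evidence there is mixed and the cause uncertain, so mappers should check single and double glycan knockouts in several backgrounds.

That error needs the readout to present something that the adsorbent lacks. Here both use one lot of monomer, with the same glycans and no trimer. Antibodies unable to recognise it during adsorption gain no new target during uptake.

Proceed as proposed, confirming removal by ELISA and reporting mock-treated minus adsorbed uptake as the gp120-specific signal.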